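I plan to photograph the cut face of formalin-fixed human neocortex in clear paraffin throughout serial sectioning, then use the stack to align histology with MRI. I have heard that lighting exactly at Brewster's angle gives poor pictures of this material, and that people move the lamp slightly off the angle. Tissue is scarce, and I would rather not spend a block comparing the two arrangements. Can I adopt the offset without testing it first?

Yes. In your material, exact Brewster lighting gives weak tissue contrast and prominent vertical stripes. A slight offset improves contrast and reverses the brightness order of gray and white matter, so you do not need a spare block to justify it.

Put the camera and lamp on opposite sides, each 57° from the surface normal. Turn a linear polarizer in front of the lens to pass the s-polarized reflection. Leave the camera and polarizer alone, raise the lamp a few degrees, and aim it down at the block.

Choose the final height while looking at a place where tissue slopes under the wax. Going too high can clear the stripes but bring buried tissue into view, which defeats the purpose of photographing the cut plane. Some stripes, perhaps left by the blade, will remain at a good setting.

Tell gray from white matter by anatomy, and set any thresholds after the lamp is fixed. Take the smallest offset that gives clear contrast without show-through, and keep it for the entire series.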